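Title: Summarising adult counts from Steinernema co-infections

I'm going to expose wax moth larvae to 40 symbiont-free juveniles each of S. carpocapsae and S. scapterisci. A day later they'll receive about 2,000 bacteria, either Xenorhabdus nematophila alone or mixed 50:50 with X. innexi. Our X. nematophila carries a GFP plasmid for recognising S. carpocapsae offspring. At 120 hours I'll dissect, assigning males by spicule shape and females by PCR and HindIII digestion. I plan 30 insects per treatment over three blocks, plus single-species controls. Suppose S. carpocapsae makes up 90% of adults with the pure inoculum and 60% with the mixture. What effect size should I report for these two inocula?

The obvious summary is that the mixed inoculum lowers the S. carpocapsae share of adults by 30 percentage points, from 90% to 60%. Its odds fall from 9:1 to 1.5:1, giving an odds ratio of about 0.17 for mixed versus pure inoculum, or sixfold lower odds.

Could the GFP plasmid undermine that? Carrying it might slow X. nematophila or reduce its benefit to the nematode. However, the same marked strain is in both treatments, so a general cost is shared. To explain the contrast, the plasmid would have to impose a substantial handicap specifically when X. innexi is present, and nothing here suggests one. Even that would affect extrapolation to unmarked bacteria, while the difference between your two actual inocula would remain real. Plasmid loss cannot misclassify your adults either, because you identify them by spicules and PCR digestion, independently of fluorescence.

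For the analysis, treat the insect as the replicate, since worms in one cadaver share their conditions. Fit the counts of the two species per insect with a binomial mixed model, including inoculum and block as fixed effects and insect as a random effect, or use a beta-binomial model. Report the estimated proportions, their difference and the odds ratio with 95% confidence intervals. Those intervals depend on variation among insects and cannot be calculated from the two percentages alone, and the fitted odds ratio may differ somewhat from the raw one. Give adult counts per insect alongside the single-species controls, so readers can see which species' numbers changed.

The straightforward effect size holds. Compared with X. nematophila alone, the 50:50 inoculum reduces the S. carpocapsae share of adults at 120 hours by 30 percentage points, with an unadjusted odds ratio of about 0.17.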